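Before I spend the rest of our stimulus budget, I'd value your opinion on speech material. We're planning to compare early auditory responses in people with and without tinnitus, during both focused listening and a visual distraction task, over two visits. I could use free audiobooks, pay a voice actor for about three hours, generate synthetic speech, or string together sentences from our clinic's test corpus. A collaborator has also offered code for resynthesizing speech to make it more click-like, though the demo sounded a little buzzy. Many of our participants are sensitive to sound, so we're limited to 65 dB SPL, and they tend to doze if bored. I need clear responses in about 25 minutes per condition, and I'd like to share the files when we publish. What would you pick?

I'd use engaging public-domain audiobooks, processed with your collaborator's code, and keep the money for piloting. Click-like resynthesis generally gives clearer brainstem responses in limited time, which matters at 65 dB SPL, and a good story keeps people awake. Some buzz is normal, but check that your participants tolerate it.

1. Choose one lively, low-pitched narrator with clean recordings, since lower pitch gives larger responses. LibriVox is a good source and allows sharing modified files, subject to the text's copyright in your country.
2. Prepare about an hour, cap pauses at 0.5 seconds and cut the audio into one- to two-minute trials. Swap passages between conditions at the second visit, counterbalancing order, so everyone hears each in both. Even one narrator's stories can give different response sizes.
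3. Calibrate after resynthesis and use insert earphones. Alternate polarity across trials to reduce stimulus artifact.
4. Pilot natural and resynthesized versions in five or six people, including some with sound sensitivity. Collect comfort ratings and check that wave V replicates between halves of a 25-minute recording.
5. Alternate conditions in roughly five-minute blocks, with comprehension questions or scored visual targets, so drowsiness affects both similarly.

Even capped pauses evoke attention-dependent cortical responses that may shift the baseline under wave V between your tasks. Check for separation before zero lag in the pilot, and if it appears, zero the filtered EEG during pauses over 490 ms in both conditions before deconvolving.

If the buzz bothers people, use the audiobooks without resynthesis and an auditory nerve model as the predictor, which can give a good wave V from natural speech. The actor is worth paying if you can't find a suitable narrator or need another language, provided the contract covers modification and open redistribution. Three studio hours should yield about the finished hour you need. Synthetic speech is useful for controlling pitch, but check its license and listenability. I'd skip the clinic sentences, which are dull and often restricted.

If wave I is central to your tinnitus hypothesis, it may be unreliable at this level with any of these materials, so pilot ear-canal electrodes and a short click recording within your limit. Also match groups for age, sex and hearing, including frequencies above 8 kHz, because those differences can easily pass for a tinnitus effect.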